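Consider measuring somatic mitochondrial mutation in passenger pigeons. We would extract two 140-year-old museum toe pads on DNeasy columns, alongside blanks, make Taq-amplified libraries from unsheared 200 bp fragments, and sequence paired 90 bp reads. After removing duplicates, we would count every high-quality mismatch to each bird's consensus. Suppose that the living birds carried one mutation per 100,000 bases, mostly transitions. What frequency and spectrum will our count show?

The signal you want is ten changes per million bases, each typically present in very few molecules, so what matters is how often a single molecule reads wrongly. Over 140 years, some cytosines will have deaminated to uracil, particularly near fragment ends. Taq copies uracil as thymine, giving C-to-T changes, or G-to-A on the complementary strand. These are confidently called bases, so quality filtering keeps them. Duplicate removal keeps them too, because the damage was in the original molecule, and blanks contain no pigeon DNA in which to reveal it.

As a rough estimate, toe pads might show deamination at a percent or more of terminal cytosines and at lower levels internally, averaging one mismatch per 1,000 to 10,000 bases or more. Taq and residual sequencing errors add roughly another one per 10,000 or more. Your 90 bp mates will generally not overlap on 200 bp fragments, so they cannot check each other.

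Could the damage also corrupt the consensus? At reasonable depth that is unlikely, because any one position is damaged in only a small minority of molecules. But your count consists of precisely the minority reads that the consensus outvotes.

I expect an apparent frequency of roughly one per 1,000 bases, uncertain severalfold, and so tens to hundreds of times the true value. The spectrum should be dominated by C-to-T and G-to-A changes enriched at read ends, with some A-to-G and T-to-C from Taq and perhaps G-to-T from oxidation. That transition bias will resemble real mitochondrial mutation while mostly reflecting storage and library preparation. To measure the somatic rate, you would need uracil removal, end trimming and duplex sequencing that requires agreement between both original strands, ideally validated on a species with both fresh and similarly aged specimens. The present design can give you good consensus mitogenomes, but not a somatic mutation frequency.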